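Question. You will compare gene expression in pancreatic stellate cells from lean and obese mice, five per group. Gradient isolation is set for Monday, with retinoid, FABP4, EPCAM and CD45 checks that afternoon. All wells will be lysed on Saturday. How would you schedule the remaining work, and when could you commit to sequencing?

Model answer. The timetable lets a few markers certify a population, although unexamined cell types often share such markers and get counted with it. Ly6G, for example, identifies neutrophils in blood but also labels the lining of the distal colon.

Here, a preparation can pass Monday's tests and still be roughly one-third mesothelial. Unequal fractions in the two groups would masquerade as an effect of obesity on stellate genes.

I would therefore schedule a pilot first, testing on day five because culture can shift the proportions. I would stain for GPM6A against SCA1 and measure Msln and Upk1b against Dpt, comparing mesothelium with fibroblasts in each case. If mesothelium is appreciable, I would book sorts for retinoid-positive, F4/80-negative, SCA1-positive cells. Sequencing should wait until harvest-day aliquots from every mouse pass the same tests.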